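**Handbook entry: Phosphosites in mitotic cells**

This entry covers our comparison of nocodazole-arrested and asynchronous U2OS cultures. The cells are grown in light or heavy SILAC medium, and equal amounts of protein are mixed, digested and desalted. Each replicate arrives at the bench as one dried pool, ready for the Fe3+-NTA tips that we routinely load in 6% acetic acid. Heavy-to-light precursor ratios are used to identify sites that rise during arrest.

Use the standard buffer. Pools tagged with TMT before enrichment can bind poorly in it and call for 0.5% acetic acid instead. SILAC only substitutes isotopes within lysine and arginine and attaches no chemical group, so these peptides bind like ordinary ones.

1. Confirm heavy amino acid incorporation in an unmixed aliquot, because incomplete incorporation distorts ratios.
2. Reserve a little of each pool, so that mixing errors and protein abundance can be measured.
3. Equilibrate a charged tip and load the usual amount of digest in 6% acetic acid. The acid limits binding by unphosphorylated acidic peptides.
4. Apply the routine washes, which remove the remaining background.
5. Elute as normal and desalt, since salts interfere with electrospray.
6. Measure the heavy and light precursor areas, and correct their ratios using the reserved digest. This separates changes in phosphorylation from changes in protein amount.
7. Compare replicates with the labels swapped, because a real response follows the treatment whichever medium was used.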